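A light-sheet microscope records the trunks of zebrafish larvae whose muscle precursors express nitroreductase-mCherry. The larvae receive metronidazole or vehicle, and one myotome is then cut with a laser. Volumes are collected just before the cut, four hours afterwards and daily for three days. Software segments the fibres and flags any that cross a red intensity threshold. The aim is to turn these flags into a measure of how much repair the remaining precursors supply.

Start from the routes by which mCherry can enter a fibre. Earlier fusion supplies P fibres, and fusion during repair supplies F. Ablation adds a third route, because dying precursors release mCherry that injured fibres apparently take up. Calling these fibres U, the total ever flagged is R = P + U + F.

Using R, or even R − P, therefore credits precursors with fibres they never joined. U requires both ablation and injury, so subtracting vehicle or uncut controls cannot remove it.

The terms differ in timing, so track each fibre at constant settings. Assign it to P if it was red before the cut. Assign it to U if it reddens within hours, only at cuts in ablated larvae, and then fades. Assign it to F if it gains lasting label at about one to two days, taking the window from vehicle larvae.

Report F = R − P − U as candidate repair, with both exclusions stated. Uptake is inferred, so call it probable, and check doubtful fibres for a merging cell by imaging every ten minutes.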